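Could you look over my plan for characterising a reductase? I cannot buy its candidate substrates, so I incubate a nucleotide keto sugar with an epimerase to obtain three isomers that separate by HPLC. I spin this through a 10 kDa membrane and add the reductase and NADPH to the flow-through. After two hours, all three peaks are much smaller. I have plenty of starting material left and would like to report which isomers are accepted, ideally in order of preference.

Base your assignments on the products, and establish that the flow-through has no epimerase activity before interpreting any lost peak. Activity can survive ultrafiltration. If it has, the other isomers will keep replacing whichever one your reductase consumes, and a strictly specific enzyme will empty all three peaks.

1. Add fresh starting isomer to some flow-through, omit the reductase, and watch for epimerisation for the full two hours. This is the decisive control. The addition is essential, because a mixture already at equilibrium stays unchanged even with active epimerase.

2. If the added isomer converts, remove the activity by another method, confirm that the sugars survive, and retest. Also try returning epimerase to a reductase reaction. Peaks that fall faster are probably being consumed indirectly.

3. Run a time course with early samples, and count and identify the products. Expect one per substrate from a stereospecific enzyme. A lone product suggests interconversion, unless products coelute or the reaction erases the stereocentre that distinguishes the substrates. Product that keeps forming after its apparent precursor has gone is another warning.

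4. Match products to substrates in simpler reactions. Offer starting isomer that has never met epimerase, then the others in purified form. If they are too unstable, make a subset with a more selective epimerase.

5. Balance sugar loss against product formation and NADPH oxidation, alongside a control without reductase. These compounds can also vanish by decomposing to free nucleotide.

The evidence for carryover is indirect and comes from a single system, so your filtration may have worked. If the flow-through is inactive, and the isomers interconvert neither spontaneously nor through your reductase preparation, losses with matching products establish acceptance. While interconversion remains possible, report that at least one component is accepted and leave them unranked.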